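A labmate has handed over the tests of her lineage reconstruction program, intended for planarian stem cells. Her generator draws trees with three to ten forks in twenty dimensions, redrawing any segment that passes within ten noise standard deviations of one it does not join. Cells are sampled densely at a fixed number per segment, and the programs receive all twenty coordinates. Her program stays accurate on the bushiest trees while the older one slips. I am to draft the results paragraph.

Could the test trees themselves be getting worse? That happens when a generator places branches without regard to earlier ones, so that bushier trees contain more near-collisions and punish whichever program is sensitive to them. Her redraw rule excludes those collisions at every size, and the programs get the very coordinates in which the spacing was enforced. The straightforward reading therefore stands, and I have no reason to drop any trees. I will report both accuracy curves over the whole range and say that her program handled heavy branching better in these tests.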